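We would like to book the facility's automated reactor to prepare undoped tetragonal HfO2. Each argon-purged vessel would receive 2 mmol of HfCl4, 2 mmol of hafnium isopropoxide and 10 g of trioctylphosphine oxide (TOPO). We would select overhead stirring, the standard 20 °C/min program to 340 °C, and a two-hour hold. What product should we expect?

Your vessels would be fully charged before heating begins. That sets up a race between the heater and the chemistry, and if crystals appear before the heater finishes, their form reflects conditions you never meant to use.

In a flask heated at 5 °C/min, this mixture produces monoclinic rods, probably because nucleation starts between 200 and 340 °C. Our reactor crosses that range in seven minutes. A very fast ramp might avoid the problem, but no sufficient rate is established. I suspect you would get some or all of the material as rods, and could spend the booking on the wrong phase.

The dependable route to tetragonal dots is to drop the premixed solids into TOPO already at 340–390 °C. The upper temperature preserves the phase and makes the dots a little smaller. Please let us make one batch that way, heating the solvent alone to 340 °C and adding the powder in one portion under argon, with strong stirring, shielding and hood venting. We can compare a single automated run against it by X-ray diffraction and low-dose TEM. Unless that run also gives tetragonal particles with an aspect ratio near 1.3, use hot addition throughout.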